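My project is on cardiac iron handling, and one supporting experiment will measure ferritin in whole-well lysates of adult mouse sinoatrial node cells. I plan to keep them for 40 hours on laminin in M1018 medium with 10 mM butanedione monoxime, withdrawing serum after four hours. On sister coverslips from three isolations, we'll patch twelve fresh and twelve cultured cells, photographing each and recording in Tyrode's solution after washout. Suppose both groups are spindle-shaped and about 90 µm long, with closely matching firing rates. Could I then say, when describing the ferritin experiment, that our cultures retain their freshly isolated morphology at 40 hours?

The proposed statement describes the cultures, and the ferritin measurement will include everything attached in each well. The evidence, however, describes twelve cultured cells chosen for patching. The inference holds only if those cells represent the well.

Some possible objections are minor. Butanedione monoxime affects contraction and ion currents, but recordings follow washout, and the claim concerns shape. Sister coverslips from three isolations reasonably guard against one unusually good preparation. Matching firing rates support preserved function in the recorded cells, although they add little about morphology.

Selection is harder to dismiss. Sinoatrial cells are normally chosen for patching because they are elongated, smooth and healthy looking. Suppose half the myocytes had rounded or flattened by 40 hours. An experimenter could still find twelve spindle-shaped cells about 90 µm long, and they might well fire normally. The photographs would be the same as those from a perfectly preserved culture, because shape helped determine which cells were photographed. Patching more cells would not remove that circularity.

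Such a mixed population is quite plausible, since adult cardiac myocytes commonly round up, remodel or die in culture. Butanedione monoxime and serum withdrawal limit these changes without guaranteeing their absence. Altered cells that remain attached would contribute to the lysate, and because ferritin responds to cellular stress, their contribution could matter to the interpretation.

The planned comparison therefore carries a substantial risk of overstating preservation, and supports only the statement that some cells retain their fresh appearance and firing rate. To describe the cultures, photograph randomly chosen fields in the ferritin wells just after attachment and again before lysis, counting and scoring every cell for shape and size, and report the proportion that remains spindle-shaped.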